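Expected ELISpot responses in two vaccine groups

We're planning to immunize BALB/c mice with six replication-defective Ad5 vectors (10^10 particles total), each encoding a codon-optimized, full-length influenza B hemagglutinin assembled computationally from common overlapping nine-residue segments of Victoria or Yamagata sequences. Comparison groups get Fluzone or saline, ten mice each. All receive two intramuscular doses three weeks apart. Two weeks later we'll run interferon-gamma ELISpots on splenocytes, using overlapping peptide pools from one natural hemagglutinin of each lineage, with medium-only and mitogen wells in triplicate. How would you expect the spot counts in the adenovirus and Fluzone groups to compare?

The comparison turns on what an antigen-presenting cell encounters after each injection. Adenovirus enters cells within hours, triggers innate sensors and drives hemagglutinin synthesis for days. Newly made protein feeds the class I pathway, while released material reaches class II, so both CD8 and CD4 cells are primed under conditions favouring interferon-gamma. Fluzone supplies a finite amount of unadjuvanted, inactivated protein, which is taken into endosomes and mainly elicits antibody and CD4 help, with a Th2 bias in BALB/c mice.

A computationally assembled hemagglutinin might fold badly. That could matter greatly for neutralizing antibodies, but a T cell sees only a short peptide, and misfolded protein is readily degraded and presented. To erase the response, the constructs would have to be scarcely translated or lack the natural epitopes. Neither is likely across six codon-optimized sequences built from common natural segments, especially as influenza B hemagglutinins are well conserved.

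At the second dose, the vector meets antibodies against Ad5, so fewer particles reach cells. This probably blunts the boost, but it does not undo priming by 10^10 particles, and adenovirus-induced T cells contract slowly. Two weeks later, plenty should remain in the spleen. Once plated promptly, they meet peptides that load onto MHC with little processing and begin secreting within hours, so they need not still be activated at harvest.

The adenovirus group should therefore give clearly higher counts against both the Victoria and Yamagata pools, probably by severalfold to tenfold or more. Rough expectations are hundreds to a few thousand spots per million splenocytes, against background to about a hundred for Fluzone, with saline near the medium-only wells. A second, lower cell input would keep strong wells countable. The difference would show stronger interferon-gamma T-cell responses to hemagglutinin, without by itself establishing better protection or separating the sequence design from the delivery platform.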